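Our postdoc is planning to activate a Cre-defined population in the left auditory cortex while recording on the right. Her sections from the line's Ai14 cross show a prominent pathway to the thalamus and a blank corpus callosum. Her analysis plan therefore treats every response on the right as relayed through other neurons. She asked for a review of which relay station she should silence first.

Choosing a relay is premature, because a direct connection has not been excluded. Ai14 can display a dense thalamic pathway yet miss scattered crossing axons completely. She should first inject a strong Cre-dependent, membrane-bound GFP virus on the left only, including large injections, and wait three to four weeks. After checking that green cell bodies are red and confined to the intended layer and side, she should search serial sections of the right auditory cortex along with the callosum. Green branches there would mean her experiment must allow for direct input.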